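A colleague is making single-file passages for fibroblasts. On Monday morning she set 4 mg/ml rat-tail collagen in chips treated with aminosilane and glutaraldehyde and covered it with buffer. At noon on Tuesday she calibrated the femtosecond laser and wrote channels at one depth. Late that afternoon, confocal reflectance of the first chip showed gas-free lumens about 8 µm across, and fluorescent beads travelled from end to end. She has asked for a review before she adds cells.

Go ahead and seed, and take the measured width at face value.

An open-looking laser channel deserves suspicion when it was written into collagen that had only just set. Such a gel lets the lumen close as the cavitation bubble collapses, and because gas can linger for up to two hours, an early image may look convincing. Her collagen, however, sat under buffer from Monday morning until Tuesday noon, so it was already a day old at writing. Her images show lumens standing without gas, and the beads show that they connect. There is no reason to recast or to wait another day.

The remaining work is routine.

1. Record the power, scan speed, objective and depth alongside the casting and writing times, so that the next batch can be made in the same way.

2. Give the other chips the checks that the first one passed. Measure their cross-sections by reflectance and perfuse fluorescent beads of roughly 0.5 µm. This has to come before seeding, because cells in a lumen obstruct the beads.

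3. Rinse out the beads and replace the buffer with culture medium, keeping the gel wet throughout.

4. Load the fibroblasts at the channel entrances and watch how they enter. A width of 8 µm is a sensible starting point for single file, although the best value depends on the cell type.

5. Adjust the next batch only if the cells call for it. If they struggle to enter, widen the channels a little. At around 12 µm, expect better connectivity but also several cells entering together.

If she later adds a deeper layer, she should calibrate it separately, since horizontal channels narrow with depth. For the present design, her calibration applies and the first chip is ready to use.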